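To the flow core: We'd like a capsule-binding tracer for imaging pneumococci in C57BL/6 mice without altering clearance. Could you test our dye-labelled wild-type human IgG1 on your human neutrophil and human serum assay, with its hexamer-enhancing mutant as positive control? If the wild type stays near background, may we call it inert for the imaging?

Thanks for explaining the intended use, because it means certifying inactivity in a species our assay doesn't represent. An antibody recruits its effectors from the host, so silence with one host's proteins doesn't guarantee silence with another's.

Wild-type anti-capsular IgG1 can be almost silent in human serum yet protect mice, perhaps by engaging their complement more effectively. That evidence covers one antibody family, but your tracer could speed the very clearance you want to watch.

Human serum alone could therefore overstate how different your two antibodies are in mice. Please send C57BL/6 serum. We'll use it at 2.5%, raising that only if the positive control barely clears background with our human neutrophils, and titrate both antibodies in both sera, each with a heated control (56°C, 30 minutes). Heat-sensitive uptake in mouse serum would count against the tracer. Even without it, compare bacteremia with an irrelevant-IgG1 group before calling it inert.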